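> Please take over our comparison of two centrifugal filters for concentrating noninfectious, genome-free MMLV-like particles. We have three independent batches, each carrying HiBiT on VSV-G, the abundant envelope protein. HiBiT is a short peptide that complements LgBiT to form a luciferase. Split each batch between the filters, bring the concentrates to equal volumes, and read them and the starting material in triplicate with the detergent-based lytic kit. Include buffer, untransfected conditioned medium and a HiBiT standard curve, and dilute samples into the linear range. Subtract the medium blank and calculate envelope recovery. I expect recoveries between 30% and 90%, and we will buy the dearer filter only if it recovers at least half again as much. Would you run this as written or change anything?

Let's start with what actually gives off the light. The tag is on VSV-G, and I know that VSV-G also leaves cells in vesicles without a Gag core, so some signal will come from things other than complete particles. That would matter for counting cores or measuring delivery. But you are asking for envelope recovery, both filters get the same starting mixture, and vesicles of similar size should be retained and lost in much the same way. Shed tagged fragments could pass one membrane more readily, though I have no reason to think they dominate.

The detergent opens membranes, so the tag should be accessible whichever side it faces, and clumping in a concentrate should hide little of it. It also means that damaged particles still count. That limits the claim to recovered envelope, which is the quantity you named.

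Next, the filters concentrate medium proteins along with the particles, and those could alter luciferase output in a way that an unconcentrated blank would miss. This is the objection I take most seriously. However, the tag sits on an abundant protein and the assay is very sensitive, so reaching the linear range will probably require substantial dilution. That thins out the medium proteins and any wetting agent from the membranes. The same abundance should put the signal far above the background from LgBiT and substrate, so a slightly mismatched blank would hardly move the result. Exhausting the reagent would flatten the difference between filters, but the standard curve and dilution already cover that.

As for the decision, half again as much means something like 60% against 40%. Splitting each batch removes differences in starting yield, and the input cancels from the ratio between filters. Three pairs should show a clear advantage, although one right at the threshold could remain uncertain. If the cheaper filter recovers more than two thirds, the dearer one cannot qualify, which is a perfectly useful answer.

I'm fairly sure this will tell us which to buy, so I'll run it as written.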